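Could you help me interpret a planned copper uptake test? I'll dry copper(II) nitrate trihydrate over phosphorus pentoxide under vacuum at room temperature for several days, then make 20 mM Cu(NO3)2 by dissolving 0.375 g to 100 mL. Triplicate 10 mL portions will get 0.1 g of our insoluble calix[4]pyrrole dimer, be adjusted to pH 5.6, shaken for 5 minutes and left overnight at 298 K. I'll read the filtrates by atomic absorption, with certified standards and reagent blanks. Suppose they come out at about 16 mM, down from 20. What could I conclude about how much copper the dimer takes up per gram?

Taken at face value, a fall of 4 mM in 10 mL is 0.04 mmol, giving 0.4 mmol, or about 25 mg, of copper per gram. That depends on the copper starting at 20 mM and leaving solution only by binding to the dimer.

At the balance, 0.375 g supplies 2.00 mmol only if the salt is anhydrous (187.6 g/mol). Hydrated copper nitrate holds water coordinated to the metal, and desiccation does not cleanly remove it. Forcing dehydration tends to expel nitric acid and leave basic nitrate. The same mass gives 15.5 mM as the trihydrate, or 16.1 mM as the 2.5-hydrate. Retained water could therefore account for the whole apparent fall. Certified standards and reagent blanks would not reveal this, because the starting concentration is never measured.

The next exit is at pH adjustment. At pH 5.6, copper hydroxide and basic nitrate limit dissolved copper to roughly a few millimolar, so added base can precipitate copper, which stays on the filter with the dimer. The amount depends on how much base is added, since precipitation pulls the pH back down, but only 0.06 to 0.08 mmol of hydroxide per portion would remove 4 mM. Holding the pH at 5.6 would probably take the filtrate well below 16 mM.

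No uptake per gram can be concluded. The likeliest reading is that the solution started near 16 mM and the dimer removed little. The test should be repeated with an assayed stock (0.483 g of undried trihydrate per 100 mL is nominally 20 mM), at about pH 4 to 4.5 or at much lower copper concentration. Uptake then follows from the difference between the dimer filtrates and dimer-free portions brought to the same pH and volume and filtered identically.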